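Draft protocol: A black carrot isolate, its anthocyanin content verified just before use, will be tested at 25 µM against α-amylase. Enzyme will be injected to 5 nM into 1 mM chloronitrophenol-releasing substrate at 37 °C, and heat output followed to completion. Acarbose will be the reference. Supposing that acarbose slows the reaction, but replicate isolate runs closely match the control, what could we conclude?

Comments: Pigment loss in storage would be the first worry, but the fresh concentration measurement answers it.

A null result obtained with sample and product mixed together can mislead if the sample amplifies the product's signal. Black carrot preparations can hide inhibition at 405 nm despite blanks, possibly in that way. Reports are mixed, so optical nulls need checking by another method. That masking requires an absorbance reading, however, and your rates come from heat. You can interpret them in the ordinary way.

1. Calculate each rate as starting substrate concentration multiplied by power, divided by total heat.
2. Plot rate against remaining substrate for the isolate, reference and control.
3. If the isolate and control overlap, report no detectable inhibition at 25 µM under these conditions, and state the precision of your replicates.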